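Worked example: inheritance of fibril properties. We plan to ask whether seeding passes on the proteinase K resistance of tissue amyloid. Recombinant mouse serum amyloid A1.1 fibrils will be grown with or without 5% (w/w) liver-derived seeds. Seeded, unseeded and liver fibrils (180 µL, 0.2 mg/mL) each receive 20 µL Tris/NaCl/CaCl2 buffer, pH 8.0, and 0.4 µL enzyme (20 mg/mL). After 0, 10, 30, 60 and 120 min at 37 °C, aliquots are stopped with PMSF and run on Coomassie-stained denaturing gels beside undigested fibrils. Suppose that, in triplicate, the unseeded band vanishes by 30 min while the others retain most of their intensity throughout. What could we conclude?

Let's put the amounts side by side. Each tube holds 36 µg of fibril protein and 8 µg of proteinase K, roughly one enzyme molecule per eleven substrate chains. That is a heavy dose, and with calcium at pH 8 the enzyme should stay active for two hours. Loss of the unseeded band confirms that it works.

Could the surviving band just be seeds? They contribute about 1.8 µg, so they could leave roughly 5% of the signal, far short of most of it. Any inhibitor carried over with so little tissue material is also unlikely to neutralise 8 µg of enzyme.

Could the difference be peculiar to proteinase K? It cleaves broadly, and our seeded and unseeded proteins share one sequence, so a large difference points to how accessible their chains are. Another protease might give a different margin, but proteinase K resistance is the property we set out to test.

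We can conclude that seeding passes liver-like proteinase K resistance to recombinant fibrils under these conditions, with a half-life beyond two hours against roughly ten minutes or less without seeds. That supports templating of the parent structure, although digestion alone does not establish an identical fold.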